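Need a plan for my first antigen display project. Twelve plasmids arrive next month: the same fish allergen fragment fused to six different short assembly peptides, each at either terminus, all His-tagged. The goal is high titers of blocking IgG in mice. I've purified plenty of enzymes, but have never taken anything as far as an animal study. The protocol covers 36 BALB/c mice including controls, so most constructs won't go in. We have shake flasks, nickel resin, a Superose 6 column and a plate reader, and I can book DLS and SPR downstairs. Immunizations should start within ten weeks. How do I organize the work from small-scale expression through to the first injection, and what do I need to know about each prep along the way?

Screen all twelve in parallel, scale up about six, and inject four. That gives six groups of six, including unfused fragment and adjuvant alone. Order the unfused construct now, with identical boundaries and a cleavable tag so it can also coat ELISA plates, plus full-length allergen and an endotoxin kit.

- In weeks 1 and 2, express 10 mL cultures in BL21(DE3) at 18 and 30 °C with 0.2 mM IPTG. Compare total, soluble and nickel-bound fractions. Assembly can bury the tag, so check the flow-through.
- In weeks 3 to 5, purify the best from 1 L by nickel and Superose 6, keeping monomer fractions too and aiming for 2 mg each. Remove endotoxin with a cold 0.1% Triton X-114 wash on the resin, then rinse thoroughly, since micelles confuse DLS.
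- In weeks 6 and 7, characterize them and choose four stable constructs spanning different peptides and sizes, including an apparent monomer if you have one. A fusion can look monomeric yet raise much higher titers than unfused antigen, possibly through weak assembly in tissue. Keep any remaining time for repeats.

For each prep, you need to know the following:

- Confirm identity by intact mass if available, purity above 90% by gel, and concentration by BCA, since particles inflate A280.
- Measure size by SEC and DLS, including near the dosing concentration, but set no minimum. Void material with broad DLS suggests aggregation.
- Check epitopes by ELISA or SPR with immobilized allergen-specific antibodies. Reproducibly slower dissociation than equimolar unfused fragment hints at multimers, but is unproven as a predictor, so use it only to break ties.
- Aim for endotoxin below about 1 EU per dose, similar across groups.
- Recheck size after a freeze-thaw and overnight at 37 °C.

If the allergen is parvalbumin and your fragment retains a calcium site, use HEPES saline with 1 mM calcium chloride and avoid EDTA. If nothing visibly assembles, still inject three fusions, with a KLH conjugate as the fallback fourth.

Freeze single-use aliquots for the whole study, and book animal training now. Randomize across cages, prebleed, and give 10 µg of fragment equivalent on alum subcutaneously on days 0, 21 and 42, watching for anaphylaxis after boosts. Bleed on day 56.

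Start sourcing allergic patient sera today, because demonstrating blocking means showing that mouse sera inhibit IgE binding to the whole allergen.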